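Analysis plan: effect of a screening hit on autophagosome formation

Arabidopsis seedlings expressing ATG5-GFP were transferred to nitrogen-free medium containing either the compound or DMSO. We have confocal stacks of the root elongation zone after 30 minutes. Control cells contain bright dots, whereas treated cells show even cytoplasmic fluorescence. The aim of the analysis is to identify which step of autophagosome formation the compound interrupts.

The images will be reported only as loss of detectable puncta. ATG5 scattered over tiny, stalled membranes would look soluble, so counting dots could place the block too early.

Before assigning a step, we will fractionate fed, starved plus DMSO, and starved plus compound roots, matching the imaging conditions. Cold, detergent-free sucrose homogenates will be cleared twice (1,600 × g, 15 minutes), sampled for totals, and centrifuged (137,000 × g, 20 minutes). We will blot lysate, supernatant and pellet, checking separation with PIP2;7 and soluble UGPase.

Two outcomes will be scored separately. Membrane association of ATG12–ATG5 and ATG18 will be the treated pellet's target/PIP2;7 ratio divided by the DMSO pellet's ratio. Lipidated ATG8 will be measured on 13% gels containing 6 M urea and identified by its absence from an atg5 null.

Pellet depletion with steady totals will support impaired recruitment or retention. Persistence or accumulation with reduced lipidation will suggest a block after binding, at or before lipidation. If both outcomes persist, we will suspect defective assembly. Because crude pellets contain mixed membranes and possibly aggregates, we will not claim phagophore localization.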